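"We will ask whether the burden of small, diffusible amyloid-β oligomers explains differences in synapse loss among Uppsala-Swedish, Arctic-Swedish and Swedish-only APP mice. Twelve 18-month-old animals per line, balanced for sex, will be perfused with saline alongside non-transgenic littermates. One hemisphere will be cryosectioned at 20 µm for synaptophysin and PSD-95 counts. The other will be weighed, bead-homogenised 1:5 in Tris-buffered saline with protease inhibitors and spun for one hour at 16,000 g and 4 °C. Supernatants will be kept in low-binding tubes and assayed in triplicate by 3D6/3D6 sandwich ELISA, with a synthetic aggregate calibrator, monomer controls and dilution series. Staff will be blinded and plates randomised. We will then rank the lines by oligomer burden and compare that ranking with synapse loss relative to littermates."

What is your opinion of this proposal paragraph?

The claim concerns small, diffusible oligomers, so we need to work out what actually reaches the well and produces a signal. First, could the mutations distort antibody recognition? The Arctic substitution and Uppsala deletion lie in the middle of amyloid-β, while 3D6 recognises its free amino terminus, so the epitope is preserved. Truncated peptides will be missed, but that is a limit on scope. Monomers should not bridge two identical antibodies, and the monomer controls and dilution series will check for interference.

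Now let's consider the spin. An hour at 16,000 g removes debris and plaque cores, but can leave large protofibrils and short fibril fragments suspended. Bead homogenisation of plaque-laden, 18-month-old brain may also create such fragments. The sandwich recognises any assembly with at least two accessible epitopes, and larger assemblies can bind many detection antibodies. We would therefore be measuring suspended aggregates of widely varying sizes. Neither a synthetic calibrator nor parallel dilution curves would establish that they are small.

That might be tolerable if large material contributed equally in every line, but these mutations change aggregation itself. Arctic peptide favours protofibrils, Uppsala peptide fibrillises rapidly, and the lines differ in plaque structure and abundance. One line could rank highest simply because it releases more large aggregates during extraction. Since plaques also damage nearby synapses, that ranking could match synapse loss convincingly for the wrong reason. Littermates give us a good synaptic baseline, but cannot resolve this ambiguity.

I'm fairly confident that the paragraph risks attributing a large-aggregate signal to small oligomers, although I can't predict whether the ranking would reverse. We should make two linked changes. We should clear the extracts at 100,000 g or more for an hour, then separate the supernatant by size-exclusion chromatography and run the same ELISA on a predefined small-oligomer size range, since ultracentrifugation alone does not define size. We can then rank the lines on those fractions and keep the synapse comparison as written.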